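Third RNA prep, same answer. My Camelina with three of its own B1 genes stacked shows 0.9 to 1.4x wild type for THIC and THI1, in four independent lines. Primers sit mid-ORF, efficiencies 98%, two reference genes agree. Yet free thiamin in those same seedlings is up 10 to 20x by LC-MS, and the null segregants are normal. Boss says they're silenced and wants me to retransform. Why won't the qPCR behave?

Your qPCR is probably right. Mid-ORF primers count native and transgenic transcripts together, and native copies can be turned down as B1 rises, leaving normal totals. Thiamin diphosphate represses THIC through its riboswitch, and THI1 can fall too, despite lacking one. Silencing fits poorly with that much thiamin in four lines and normal nulls, so don't retransform yet.

Compensation isn't established in Camelina, so test it with native UTR primers alongside transgene-specific pairs, ideally spanning ORF and transcribed terminator. Run your existing RNA with no-RT and null controls, reporting transgenes against the reference genes, since wild type gives no baseline. Expect clear transgene signal and reduced native transcript.

Also align your primers against the construct and try them on diluted plasmid, since they could miss codon-optimised transgenes.

Assay the third gene too, as it could be driving the increase. Measure thiamin's phosphates as well, because total B1 may rise far less. If transcripts remain ambiguous, use targeted proteomics.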